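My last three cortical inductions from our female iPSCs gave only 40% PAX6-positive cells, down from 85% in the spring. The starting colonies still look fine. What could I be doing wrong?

My first suspect is drift in the cells, which can happen while colonies look perfect. The quickest test is to induce a spring vial, two passages after thawing, beside your current culture, each with current and fresh reagents. Score PAX6 at days 10 to 12.

1. If only the spring cells work, the line has changed. Gains such as 20q11.21 impair neural differentiation, and female lines can also undergo erosion of X inactivation. Rebank early cells and use them within ten passages. Check XIST and test 20q by copy number assay, since karyotyping usually misses it.

2. If fresh reagents rescue both, suspect the inhibitors or an N2/B27 lot. Use single-use aliquots, typically at a final 10 µM SB431542 and 100 to 250 nM LDN193189, and feed daily.

3. If everything is poor, check starting density and mycoplasma. Most monolayer protocols need a confluent sheet on day zero, so try 200,000 to 300,000 cells/cm². Stain a known positive too, in case the antibody has faded.

Co-staining helps, as SOX10 suggests neural crest from sparse plating, while lingering OCT4 suggests weak inhibition or resistant cells.

If you're still short, add 2 µM XAV939 for the first five days to favour forebrain, confirming with FOXG1. Failing that, switch clones.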